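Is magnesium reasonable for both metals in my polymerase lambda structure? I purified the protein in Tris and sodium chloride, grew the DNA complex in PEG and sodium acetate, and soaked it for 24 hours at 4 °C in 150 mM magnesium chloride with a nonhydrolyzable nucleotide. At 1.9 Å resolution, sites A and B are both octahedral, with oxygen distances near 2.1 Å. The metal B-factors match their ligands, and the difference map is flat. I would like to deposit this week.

Yes, model both as magnesium.

The time to doubt a soak like yours is when the crystal grew in concentrated calcium. Calcium can then remain the main occupant of site A for a day or so, even after site B has become entirely magnesium, and you would begin by refining a mixture of the two ions. Your purification, growth and soaking solutions contained no calcium, so there was none to be retained and there is no reason to build that mixture.

That leaves the ordinary choice between magnesium and sodium. Each ion has 10 electrons, so peak height will not separate them, but geometry helps. Sodium usually sits about 2.3-2.5 Å from its oxygen ligands, while your octahedral sites at 2.1 Å are typical of magnesium. The matching B-factors and flat difference map also support well-occupied sites.

As with any metal, make sure that the distances hold under loose restraints, so that you know they come from the data. If they do, finish your usual validation and deposit.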